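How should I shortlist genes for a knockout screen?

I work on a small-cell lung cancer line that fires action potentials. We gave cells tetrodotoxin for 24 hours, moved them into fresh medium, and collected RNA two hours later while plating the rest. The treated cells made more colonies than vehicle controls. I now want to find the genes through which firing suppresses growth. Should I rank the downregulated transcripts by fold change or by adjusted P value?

Hold off on ranking, because your treated sample may represent stimulated cells. A day of block can provoke compensation that becomes excess activity once the drug is removed. Both your RNA and your colonies come from after that removal, so you could build the whole screen around the wrong sign.

First repeat the colony assay with vehicle, your existing schedule, and 1 µM tetrodotoxin present throughout. Confirm silencing and include non-excitable cells, which should be unaffected. Fewer colonies under maintained block would mean that you should be screening for mediators of growth promotion.

Next, collect RNA and protein before treatment, during block and at several times after removal, with matched vehicle samples. Keep the drug in the harvest buffers for blocked cells. Look for phospho-CREB rising above vehicle after removal, and confirm by patch clamp if possible, since the evidence for rebound firing is indirect. Simply harvesting later is unreliable because its duration is unknown.

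If firing does promote growth, prioritise genes that fall during block and rise on release. Filter by adjusted P value, then rank by fold change.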